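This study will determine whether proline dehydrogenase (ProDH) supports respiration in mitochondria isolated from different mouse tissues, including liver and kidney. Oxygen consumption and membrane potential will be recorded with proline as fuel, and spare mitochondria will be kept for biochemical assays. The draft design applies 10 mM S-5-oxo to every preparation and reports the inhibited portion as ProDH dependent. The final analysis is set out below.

Kidney is among the tissues, yet S-5-oxo is the only inhibitor proposed. At 10 mM it inhibits proline respiration in liver mitochondria but has essentially no effect on that in kidney, so the draft risks a false negative. Tetrahydro-2-furoic acid (THFA) is effective in both and will replace it as the deciding reagent.

1. Respiration will be measured with 5 mM proline and 2 mM ADP. We will exclude glutamate and malate, which mask proline's contribution, and succinate, which is synergistic with it.
2. Each tissue will receive 2, 5 and 10 mM THFA at constant proline, since substrate and inhibitor compete. Any S-5-oxo runs will include liver as a positive control.
3. Enzyme inhibition will be verified with vehicle and equal doses of each compound. Mitochondria (0.25 mg) will be incubated for 30 minutes at 25 °C with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4.
4. We will add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Absorbance at 440 nm will be read 30 minutes later against a proline-free blank. Product in mM equals absorbance ÷ (2.58 × path length in cm).
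5. Polarization will be assigned to ProDH if it withstands rotenone and atpenin A5, collapses with myxothiazol and responds to THFA. A failure of S-5-oxo will not overturn that assignment.
6. ATP synthesis during complex I blockade will be assessed by adding oligomycin after ADP, rotenone and proline. Hyperpolarization signifies forward ATP synthase operation, and depolarization signifies reversal. THFA should remove proline's benefit, and extra glutamate should not reproduce it.

The tissue difference is unexplained and rests on one laboratory's work, which is why each tissue gets its own validation. Small signals are expected in brain and heart, and conclusions will be restricted to isolated mouse mitochondria.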